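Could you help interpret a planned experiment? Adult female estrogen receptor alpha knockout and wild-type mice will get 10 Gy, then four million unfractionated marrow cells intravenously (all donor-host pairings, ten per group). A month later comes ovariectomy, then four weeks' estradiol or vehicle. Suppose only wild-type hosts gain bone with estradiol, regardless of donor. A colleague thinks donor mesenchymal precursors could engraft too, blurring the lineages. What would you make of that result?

The interpretation depends on which cells the transplant replaces. After 10 Gy, donor marrow rebuilds most of the blood-forming system, including osteoclast precursors, while osteocytes, osteoblasts and stroma remain overwhelmingly host-derived.

Unfractionated marrow does contain mesenchymal precursors, but four million cells supply only roughly tens to hundreds of colony-forming ones. Given intravenously, they home poorly and compete with surviving host stroma. To blur the result, they would have to replace a substantial share of bone-forming cells within two months, which is very unlikely. The proposed pattern also argues against it, since meaningful engraftment would tend to make the response follow the donor.

Surviving host blood cells are another consideration, but should be a small minority. If hematopoietic receptor were sufficient, knockout hosts largely repopulated with wild-type marrow should have responded.

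The result would therefore indicate that estradiol-induced bone gain requires estrogen receptor alpha in radioresistant host cells, most likely nonhematopoietic ones. Receptor in the transplanted hematopoietic compartment is insufficient and, given normal reconstitution, unnecessary for a response. Donor mesenchymal engraftment does not undermine that reading. Osteoblast-lineage cells are plausible mediators, although distinguishing them from other host tissues would require cell-specific deletion.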